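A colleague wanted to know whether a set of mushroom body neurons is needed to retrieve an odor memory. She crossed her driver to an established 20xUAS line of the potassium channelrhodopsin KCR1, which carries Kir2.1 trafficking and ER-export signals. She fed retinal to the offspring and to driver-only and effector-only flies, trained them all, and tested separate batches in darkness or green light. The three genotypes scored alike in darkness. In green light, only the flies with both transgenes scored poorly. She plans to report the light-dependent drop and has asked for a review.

Her comparison is sound, and she can keep this line.

Strong expression of an inhibitory opsin with these signals sometimes disturbs behavior before activation. The dark score is then already low, so the further drop in light understates what the neurons contribute. The bistable anion channel Aion can do this at 20xUAS, which is why it is best started at 5xUAS. The warning sign for any construct is that unlit animals differ from their genetic controls, and the response is to exclude stray light and then reduce expression.

Here, the retinal-fed flies remembered as well in darkness as both controls. The validated 20xUAS lines are also the right starting point for KCR1, for which 5xUAS is untested. Rebuilding would take time and might weaken silencing. She should finish in the ordinary way.

1. Calculate each performance index as the number of flies choosing correctly minus the number choosing incorrectly, divided by the total. Average each pair of reciprocally trained groups to give one replicate.
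2. Plot all three genotypes in both lighting conditions, so that readers can see the intact baseline.
3. Subtract the mean lit score from the mean dark score for each genotype.
4. Compare the experimental drop with each control's drop, using a genotype-by-light interaction, and give confidence intervals. This accounts for effects of green light itself.
5. Confirm that illuminated flies can still smell the odors and move through the maze, as any claim about retrieval requires.
6. Benchmark the inhibition against GtACR1 under the same driver. KCR1 sometimes silences incompletely, so any remaining memory need not come from other neurons.

If those routine checks hold, she can report that activity in these neurons supports retrieval, using the effect size as measured.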